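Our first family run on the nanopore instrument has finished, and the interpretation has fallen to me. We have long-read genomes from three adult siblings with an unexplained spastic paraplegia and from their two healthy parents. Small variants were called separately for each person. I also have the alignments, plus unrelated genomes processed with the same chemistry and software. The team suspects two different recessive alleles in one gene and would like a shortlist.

I should select on what the three siblings share and bring in the parents afterward. Long reads still have trouble with homopolymers, so a carrier parent may be reported as reference. If I insisted on a call from each parent, and each were missed independently with probability m, about 2m of the real pairs seen in the siblings would vanish.

1. I will collect every gene with two or more rare heterozygous coding or splice-region variants present in all three, without restricting myself to disease genes.

2. I will tag each variant as called in the mother, the father, both or neither. Pairs with one from each parent rank highest, but pairs involving a "neither" stay. That tag could mean a missed carrier, a shared artifact or a mosaic parent.

3. For every "neither", I will read all five alignments, however good the genotype scores. This is where a lost gene would come back. I will compare alternate reads, depth, strands and neighboring indels. A parent who looks like the siblings supports inheritance, similar reads in the unrelated genomes point to an artifact, and sparse reads leave the origin unknown. Reads spanning both sites can also show phase directly.

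4. I will exclude a pair on inheritance only with read support, such as both variants plainly present in one healthy parent, assuming full penetrance. One database homozygote beside a repeat will not disqualify a candidate, since that call may be wrong too.

5. I will confirm the survivors and their segregation by Sanger sequencing and check possible splice effects in RNA.

The evidence for this approach is thin, and I do not know whether joint calling would remove the need for it. I can gauge our own problem by counting well-supported "neither" variants inside and outside repeats. Deletions and homozygous variants need separate searches, and alleles missed in the siblings will still escape me.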